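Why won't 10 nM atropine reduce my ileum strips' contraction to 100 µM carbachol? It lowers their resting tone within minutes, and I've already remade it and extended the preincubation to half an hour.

Your carbachol is outcompeting the atropine. With an affinity of about 1 nM, atropine at 10 nM shifts the curve roughly tenfold, but 100 µM carbachol is several hundred times its usual EC50, so the contraction stays maximal. The fall in resting tone suggests your atropine is working.

1. Use a submaximal carbachol dose, around 0.1 to 0.3 µM, where 10 nM atropine should inhibit clearly.
2. To measure the shift, run curves from 1 nM to 100 µM before and after 30 minutes of atropine, with an untreated time control. Expect a parallel shift with the same maximum.
3. If you must keep 100 µM carbachol, use 1 to 10 µM atropine, expecting near-complete block only at the upper end.

Start with fresh strips, since that much carbachol desensitizes ileum.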